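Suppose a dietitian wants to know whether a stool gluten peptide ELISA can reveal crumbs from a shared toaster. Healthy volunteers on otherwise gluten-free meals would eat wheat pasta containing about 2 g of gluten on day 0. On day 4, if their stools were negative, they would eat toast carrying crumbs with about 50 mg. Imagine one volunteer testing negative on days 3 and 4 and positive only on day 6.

Question 1. Has the test detected the crumbs?

We cannot tell. In healthy adults given 2 g in capsules, peptides often come and go, occasionally resurfacing near a week after several negative days, at levels typical of a new 50 mg dose. She should allow for this with pasta too.

Question 2. How should she score this volunteer?

She should count from both meals, borrowing the provisional capsule windows of half a day to eight days for 2 g and half a day to three days for 50 mg. Day 6 fits both, so the entry is "indeterminate, possible carryover". She should present detection rates treating such volunteers as hits and then as misses.

Question 3. Timing may differ with food, so how should she choose her interval?

She should give some volunteers only the pasta, enough of them to have a chance of catching an occasional rebound, and test every stool through day 7, confirming positives on fresh aliquots. Late positives mean reviewing the diet and trying two weeks. If there are none, she should still move the toast beyond day 8 to separate the windows, and extend the check to match.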